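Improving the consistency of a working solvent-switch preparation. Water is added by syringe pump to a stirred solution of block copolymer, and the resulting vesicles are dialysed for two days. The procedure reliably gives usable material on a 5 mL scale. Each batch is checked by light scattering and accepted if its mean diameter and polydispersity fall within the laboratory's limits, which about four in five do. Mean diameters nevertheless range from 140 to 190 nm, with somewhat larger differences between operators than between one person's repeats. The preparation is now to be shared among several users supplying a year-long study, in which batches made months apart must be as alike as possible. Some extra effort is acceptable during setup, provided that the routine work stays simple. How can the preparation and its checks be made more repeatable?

Start by standardising mixing during water addition, the likeliest source of differences between operators. Watch two or three people make a batch, then fix the vial, stir bar, stirring speed, syringe size, pump rate and needle position. A simple holder that centres the vial and keeps the primed needle just below the surface removes most of the judgement. Use a septum to limit evaporation and a block at 25 °C.

Reserve one polymer lot for the year, prepare solutions by mass, and use dry solvent with a fixed dissolution time. Also fix the delay before dialysis, the bath volume and the change schedule, because vesicles can keep changing while solvent remains.

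During setup, try half and double the addition rate, and vary stirring similarly, choosing settings where size changes least. Then have each user make three batches from one stock. If operators still differ, compare sizes before and after dialysis to locate the step responsible. Should the spread remain too wide, add a final extrusion if the membranes are soft enough, or pool three batches.

Even a polydispersity index below 0.1 can hide a broad distribution or small spheres, because light scattering underweights small particles. So during setup, check each user's batches by TEM for mixed shapes, and compare their relative radius spreads by small-angle X-ray scattering, or by sizing several hundred vesicles by cryo-TEM. Light scattering can then remain the routine screen.

For light scattering, fix the dilution, temperature and analysis settings, and have everyone measure one shared sample, since some variation may come from the measurement itself. Chart every batch, including failures, alongside a monthly latex standard. Drift will then show up well before batches start failing.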